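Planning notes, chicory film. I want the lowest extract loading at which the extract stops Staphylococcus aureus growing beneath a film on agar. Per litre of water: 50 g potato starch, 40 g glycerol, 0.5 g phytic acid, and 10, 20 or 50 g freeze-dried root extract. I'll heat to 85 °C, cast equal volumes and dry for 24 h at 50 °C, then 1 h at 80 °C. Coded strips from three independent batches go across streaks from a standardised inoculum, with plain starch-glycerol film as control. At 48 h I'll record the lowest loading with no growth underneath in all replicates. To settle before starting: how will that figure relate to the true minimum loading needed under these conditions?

If your figure turned out wrong despite good growth under the control, the first place I'd look is the phytic acid, since it is in every extract film but absent from that control. It can inhibit bacteria by acidifying their surroundings and binding metals, so you could be crediting its activity to chicory.

The amount makes that unlikely, though. You have 0.5 g/L, or about 0.75 mM, in the casting mixture and at most about 0.5% of the dry film. Assuming you cast a layer a few millimetres deep, complete release into a similar depth of agar would give roughly a few tenths of a milligram per millilitre, falling as it spreads sideways. Some will also remain associated with the starch. To fool you, it would have to suppress growth for 48 h on a nutrient-rich medium with appreciable buffering, which would probably take considerably more. Its loading is also constant, so growth under the 10 g/L film would show that it is insufficient alone. Any help it gives the extract is part of the formulation you are testing.

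Heating could also destroy some active compounds without the control revealing it. However, you want the loading needed in a film made this way, so those losses properly belong in the answer.

Your figure should therefore be at or above the true minimum, and usually above it, because you test only three loadings and require every replicate to be clear. A result of 20 g/L puts the minimum for consistent inhibition above 10 and no higher than 20, while 50 puts it above 20 and no higher than 50. If 10 works, you can only say 10 or less, and I'd include a phytic-acid-only film when testing lower loadings. If none works, the minimum exceeds 50 g/L, if one exists.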